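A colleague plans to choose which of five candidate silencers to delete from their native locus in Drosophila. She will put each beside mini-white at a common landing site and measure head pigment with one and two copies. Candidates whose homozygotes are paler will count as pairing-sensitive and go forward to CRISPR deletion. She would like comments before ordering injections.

Add the empty reporter at that same site to the injection order. At some fly landing sites, mini-white alone produces several to about ten times as much pigment when homozygous. A fragment can then repress strongly while leaving homozygotes darker, and this plan would discard it, as could expecting a doubling.

Measure background-subtracted pigment in flies of matching age and sex, and divide each candidate's heterozygote/homozygote ratio by the empty reporter's. Results near 1 indicate little or no pairing-sensitive silencing. Draw the deletion shortlist from the higher scorers.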